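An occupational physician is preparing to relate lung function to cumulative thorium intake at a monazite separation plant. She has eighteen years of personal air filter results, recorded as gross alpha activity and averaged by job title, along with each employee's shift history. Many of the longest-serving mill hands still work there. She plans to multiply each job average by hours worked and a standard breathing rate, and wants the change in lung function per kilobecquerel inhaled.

The slope depends on the intake scale. If true intakes are k times those recorded, the effect per kilobecquerel comes out k times too large.

Consider how a record arises. A worker inhales concentration × hours × breathing rate. The sampler catches only part of that dust, the deposit absorbs some alpha particles, and a job average replaces the person's own exposure. Undoing these steps gives:

Thorium-232 intake = measured alpha concentration × hours × breathing rate / [6 × sampler efficiency × (1 − loss/100)].

Six assumes chain equilibrium. The percentage loss is about 30.3L − 4.90L² + 0.283L³, for filter loading L in mg/cm². Establish efficiency at the measured activity median aerodynamic diameter, since some heads miss half of coarse dust. Use 1.2 m³/h for light work and 1.7 for heavy work. Take arithmetic means, review groups whose geometric standard deviation reaches 2.5, and sample highly exposed people repeatedly.

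Nothing in that equation confirms what entered the body, and air records can be severalfold low. Insoluble thorium accumulates in the lungs and slowly reaches urine, which provides the essential independent check.

1. Choose long-serving, highly exposed workers. Confirm that their predicted signals exceed detection limits and the background in unexposed controls.
2. Collect repeated 24-hour urines for ICP-MS, adding lung counts where feasible.
3. Use current ICRP models to predict the signal m from 1 Bq/day over each exposure history, assuming Type S absorption, nose breathing and measured particle size.
4. Because signal is proportional to intake, intake in Bq/day = (measurement − background)/m. Compare this with air estimates for the same years.
5. Vary particle size, mouth breathing and dissolution rate. The first two can shift inferred intake two- to threefold.
6. Investigate persistent gaps through sampling, grouping and respirator use, then reassess those individuals.

Fit the slope across the plausible intakes. Evidence for the gap comes from one industry and depends on models, so do not borrow a multiplier.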